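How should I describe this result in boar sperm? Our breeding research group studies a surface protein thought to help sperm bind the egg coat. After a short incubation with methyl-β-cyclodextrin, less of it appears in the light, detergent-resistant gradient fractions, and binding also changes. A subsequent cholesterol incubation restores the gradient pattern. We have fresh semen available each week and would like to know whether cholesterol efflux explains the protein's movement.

Use the next collections to measure phosphatidylcholine and sphingolipids along with cholesterol. Cyclodextrin can draw out all three, and under mild conditions a protein may shift with little detectable change in total cholesterol. The restored pattern cannot prove efflux, because incoming cholesterol might stand in for other lipids.

Divide at least three independent ejaculates among vehicle, treatment, cholesterol add-back and time-matched recovery. Wash and disrupt the sperm without detergent, clear the nuclei, and spin for an hour at 100,000 × g. Assay the pellet for protein and cholesterol, then extract with chloroform and methanol and quantify the other classes against standards. Using lipid per milligram of protein, calculate each fractional loss as 1 − treated/vehicle.

Efflux is a supported explanation when only cholesterol decreases and add-back resets both cholesterol and flotation. With broader losses, describe the movement as cyclodextrin-sensitive and reversible by cholesterol loading. Neither outcome shows that the movement causes the binding change.

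Results are inconsistent across laboratories, and sperm may well lose mainly cholesterol, so verify this under your incubation conditions.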